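Artificial conditions can change how an organism develops or remove what shields it, making it fall to challenges that it normally survives.

Heartworm larvae provide one example. Those grown in dishes move normally, but it takes far less drug to paralyse them than larvae of equal age from a host. Poor development is probably responsible.

*Staphylococcus aureus* provides another. Targocil, an inhibitor of wall polymer export, arrests it in broth, while much heavier dosing can fail to stop that polymer increasing in serum. The cause is unknown, so these cases share only a pattern.

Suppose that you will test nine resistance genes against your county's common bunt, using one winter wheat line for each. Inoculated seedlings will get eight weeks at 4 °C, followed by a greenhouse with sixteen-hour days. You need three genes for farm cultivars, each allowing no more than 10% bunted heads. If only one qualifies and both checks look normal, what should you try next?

| Part | Heartworm | Bacterium | Your test |
|---|---|---|---|
| Challenge | Paralysing drug | Targocil | Bunt |
| Substitute setting | Dish | Broth | Cold room and greenhouse |
| Real setting | Host | Serum | Field |

The match suggests that your shortage may be false. This regime defeats some wheat resistances that hold outdoors, probably through prolonged chilling. Normal checks offer little reassurance, since very resistant and very susceptible lines barely shift.

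Try the same nine lines outdoors, because the 10% rule is a field rule and your eight failures would be unconfirmed. Use the same spores at 0.75 g per 100 g of seed, and sow in autumn soil at 5–10 °C. Grow at least two randomized blocks of roughly 140 plants per plot for two seasons, requiring at least 50% bunt in the susceptible check. Reject genes that repeatedly exceed 10%. Keep those that fail only indoors, flag them as possibly environment-sensitive, and combine them with other effective genes.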